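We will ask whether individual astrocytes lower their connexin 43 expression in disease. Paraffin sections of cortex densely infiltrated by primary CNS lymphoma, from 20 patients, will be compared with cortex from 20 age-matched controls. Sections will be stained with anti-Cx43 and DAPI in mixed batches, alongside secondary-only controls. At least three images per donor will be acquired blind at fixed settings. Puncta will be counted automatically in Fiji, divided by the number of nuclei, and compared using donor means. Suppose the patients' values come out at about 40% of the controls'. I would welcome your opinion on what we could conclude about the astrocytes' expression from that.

Dividing puncta by nuclei works well in cultures of one cell type, or in tissues whose cellular composition is similar between groups. It silently assumes that the nuclei counted belong to the cells making the signal, or at least that those cells form a constant share of the total.

Cortex densely infiltrated by lymphoma lacks that property. Cortical Cx43 comes mainly from astrocytes, whereas DAPI also counts the packed malignant B cells, reactive T cells and macrophages, which should contribute comparatively few puncta. The denominator therefore rises with tumour burden regardless of what astrocytes do.

The size of this effect is easily sufficient. Suppose a control field contains 100 nuclei and 1,000 puncta, giving 10 per nucleus. Adding 150 lymphoma cells while leaving every astrocyte unchanged gives 4 per nucleus, exactly 40% of control. Dense infiltration can plausibly raise nuclear density by that 2.5-fold or considerably more. With a fivefold rise and the same astrocyte number, the same result would actually mean twice as many puncta per astrocyte. Blinding, mixed batches and secondary-only controls do not correct this. Switching to puncta per area is also insufficient, because tumour can displace or destroy astrocytes and their processes.

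The result therefore cannot show that individual astrocytes lower their Cx43 expression. It most likely reflects dilution by infiltrating nuclei, and is compatible with reduced, unchanged or increased expression. The sections should be co-stained with a nuclear astrocyte marker such as SOX9, a cytoplasmic marker such as ALDH1L1, and CD20 to map the tumour. Astrocyte-associated Cx43 puncta and integrated intensity can then be expressed per astrocyte, with densely infiltrated and less affected cortex analysed separately. GFAP alone would be a poor denominator because it rises in reactive astrocytes.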